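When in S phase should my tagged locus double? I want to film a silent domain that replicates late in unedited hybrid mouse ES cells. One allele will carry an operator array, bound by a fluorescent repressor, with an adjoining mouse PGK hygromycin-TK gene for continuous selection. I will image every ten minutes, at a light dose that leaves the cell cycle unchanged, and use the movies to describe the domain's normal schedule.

Phototoxicity is what most people will ask about, but your light dose answers them. I would look at the fact that your label brings an expressed gene into a silent region. A probe that changes its surroundings reports faithfully on the changed state, and since only labelled copies are visible, nothing in the movie gives this away.

Your spot may therefore double earlier than the native locus would, and you would publish the marker's schedule as the domain's. Mouse PGK driving short hygromycin-TK can partially advance a late domain in these cells, probably through transcriptional elongation. That evidence comes from one locus, so it is a suspicion at yours.

Human PGK gives resistance without a detectable advance at that same locus, and seldom disturbs others. Switch to it, verify it by sequence, and keep the transcript short, terminated and aimed away from long genes. Before filming, run allele-resolved Repli-seq on parental, cassette-only and fully tagged cells. The gap between homologs should agree in all three. If the cassette alone shifts it, excise the marker first.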